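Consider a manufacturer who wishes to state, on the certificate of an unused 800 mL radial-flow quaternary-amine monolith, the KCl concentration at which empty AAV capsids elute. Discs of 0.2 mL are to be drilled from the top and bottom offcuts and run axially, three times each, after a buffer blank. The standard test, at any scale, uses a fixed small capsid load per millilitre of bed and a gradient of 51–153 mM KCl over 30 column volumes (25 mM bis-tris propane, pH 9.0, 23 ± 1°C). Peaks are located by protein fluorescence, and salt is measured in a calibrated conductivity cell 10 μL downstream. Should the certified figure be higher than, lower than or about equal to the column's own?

I'll begin with what sets the elution point: capsid charge, ligand density, pH, temperature and gradient slope per bed volume. The discs are the same material as the column, and the test holds the other factors constant, along with load per millilitre. Radial flow changes the local velocity, but transport in a monolith is convective, so retention depends little on velocity or direction.

My first worry is the plumbing, which looms large beside a 0.2 mL bed. The gradient rises 102 mM over 30 column volumes, or 3.4 mM per column volume. The 10 μL between detectors is 0.05 column volumes, giving an offset of about 0.17 mM. Upstream delay makes the peak arrive later, but it delays the salt equally, and salt is measured at the outlet. Even a 1 mM error would need about 60 μL of uncorrected volume between detectors. Extra mixing should mainly broaden the peak.

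Next I wonder what drilling and handling do. Cutting could damage the rim or leave debris, but it affects a thin layer and leaves the chemistry of the bulk intact. A poor seal would show as breakthrough or distorted peaks. The blank flushes out storage solution and reveals fluorescent leachables. Tubing and housing may adsorb some of the small capsid load, but that reduces peak area far more than it moves the peak. The buffer and KCl act alike at both scales.

Finally, could the ends be unrepresentative? Polymerisation or functionalisation can vary across a large block, but sampling both ends checks for a lengthwise trend, and nothing here suggests a bias in either direction.

I expect the certified figure to be about equal to the column's own, with instrumental offsets of a few tenths of a millimolar. Provided the top and bottom discs agree, I would certify their mean with its uncertainty and the test conditions, without any scale correction.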